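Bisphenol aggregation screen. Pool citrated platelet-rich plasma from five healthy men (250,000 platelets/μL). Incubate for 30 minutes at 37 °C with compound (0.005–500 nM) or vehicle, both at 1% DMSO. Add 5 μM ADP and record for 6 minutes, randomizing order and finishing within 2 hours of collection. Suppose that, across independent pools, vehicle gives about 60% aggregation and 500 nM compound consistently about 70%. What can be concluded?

DMSO does more than dissolve the compound: at 1% it can modestly dampen platelet activation. Both arms receive the same exposure, however, and 60% aggregation shows that the platelets remain responsive, with room to increase. For solvent to create the ten-point difference, it would need to be substantially mismatched or interact specifically with the compound, and nothing suggests either.

Warm incubation also lets plasma lose carbon dioxide and ADP responsiveness drift. Equal incubation, randomized order and the two-hour limit make this an unlikely source of a consistent difference across pools.

Albumin and tube surfaces can bind bisphenols, leaving the free concentration well below the amount added. That affects the stated potency but would tend to weaken an effect, and would not create one.

The supported conclusion is that the compound, at a nominal 500 nM, modestly enhances aggregation induced by 5 μM ADP in pooled, citrated male platelet-rich plasma containing 1% DMSO. The increase is about ten percentage points, or 17% relative to vehicle. It does not establish activation without ADP, a mechanism, activity at lower doses or thrombotic risk in people.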